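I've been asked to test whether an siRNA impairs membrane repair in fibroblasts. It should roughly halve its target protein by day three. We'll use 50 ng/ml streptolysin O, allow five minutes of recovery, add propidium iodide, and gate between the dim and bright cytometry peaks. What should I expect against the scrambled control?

A possibly modest effect must clear a bar set by severe ones. Such thresholds selectively lose small true cases, as when strict microarray scores discard real DNA deletions that span only a few probes.

With half the protein left, cells might reseal incompletely, take up a little dye and still land below the valley. Gentle wounding and long recovery may also let them catch up. I could therefore see no difference despite a real defect. Other labs' findings vary, so I need to test this.

I'll gate just above each no-toxin peak, around its 99th percentile, and compare 50–300 ng/ml after one to two minutes of repair, chilling before staining. A hidden defect should appear in the overlays as intermediate cells or a dim peak displaced rightward.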